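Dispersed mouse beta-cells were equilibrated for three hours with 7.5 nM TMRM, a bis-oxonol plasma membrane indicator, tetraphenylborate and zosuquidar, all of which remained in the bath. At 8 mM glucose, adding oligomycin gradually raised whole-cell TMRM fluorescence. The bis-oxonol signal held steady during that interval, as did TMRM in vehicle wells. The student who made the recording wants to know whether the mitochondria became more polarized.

Start with the source of the light. After background subtraction, a cell gives F = F_mitochondria + F_cytosol.

In a heavily loaded rhodamine 123 recording, self-quenching is assumed to fix the first term, so changes in F are assigned to the second. Oligomycin can break that assumption by dimming mitochondria, and potential must then be read from a mitochondria-free nuclear region. Here the dye is TMRM at 7.5 nM, a nonquenching concentration. No term is assumed constant, and that artifact does not apply.

Without quenching, light is proportional to dye content. Thus F = aC_m + bC_c, where C_m and C_c are the free matrix and cytosolic concentrations, and a and b account for volume, binding and brightness.

TMRM carries one positive charge. At 37°C, the cytosol therefore approaches C_c = C_bath × 10^(P/61.5), where P is the magnitude of the plasma membrane potential in millivolts. Likewise, the matrix approaches C_m = C_c × 10^(M/61.5), where M is the magnitude of the mitochondrial potential.

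Substitution gives the equilibrium toward which fluorescence moves:

F = C_bath × 10^(P/61.5) × [a × 10^(M/61.5) + b].

The bath concentration is fixed, and the steady bis-oxonol signal indicates that P did not change. The flat vehicle trace argues against unfinished loading. A rise in F therefore points to a rise in M.

The ordinary analysis can go ahead. Outline each whole cell, subtract background, divide by its mean before oligomycin, and compare with vehicle. The student can read the increase as mitochondrial hyperpolarization.

This establishes direction, which is what was asked. Because dye redistributes slowly, a time course in millivolts would also need calibration, a kinetic model, and measurements of mitochondrial volume fraction and dye binding.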